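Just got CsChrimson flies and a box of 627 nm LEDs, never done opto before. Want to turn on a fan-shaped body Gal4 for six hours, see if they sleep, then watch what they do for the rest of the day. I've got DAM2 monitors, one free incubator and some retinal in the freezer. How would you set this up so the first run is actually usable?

Treat it as a pilot with good controls, because the red light itself changes sleep.

1. Cross the Gal4 to CsChrimson, and each parent to your background strain. Rear in darkness and aim for 32 flies per group, including experimental siblings without retinal.

2. Feed young adults 0.4 mM all-trans-retinal for three days, diluted from a 100 mM ethanol stock into cooled food. Put it in the tube food too, and keep it wrapped in foil. Mated females leave more room for daytime sleep to rise.

3. Mount the LEDs evenly, starting near 0.1 mW/mm² at the tubes, with 10 ms pulses at 10 Hz.

4. Run empty monitors for six hours with the LEDs on, checking for false counts and measuring temperature inside a tube. Add a fan or distance if it rises more than about 0.5°C.

5. Use 25°C and a dim 12:12 cycle, preferably blue, since bright white light activates CsChrimson. Allow one settling day and two baseline days, stimulate from ZT0 to ZT6, and record through the next day.

Compare each group's change from its own baseline at matching hours. Beforehand, film a few flies under the LEDs and tap them, since DAM scores paralysis as sleep. If nothing happens, raise the intensity or frequency, and check the rig with a motor neuron driver.

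If sleep rises and then drops, don't call it homeostatic rebound yet. Many brain drivers also label the nerve cord, which could cause either change. Repeat with and without tsh-Gal80, checking by imaging that it removes cord expression and spares your cells, and test separately whether each phase survives.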